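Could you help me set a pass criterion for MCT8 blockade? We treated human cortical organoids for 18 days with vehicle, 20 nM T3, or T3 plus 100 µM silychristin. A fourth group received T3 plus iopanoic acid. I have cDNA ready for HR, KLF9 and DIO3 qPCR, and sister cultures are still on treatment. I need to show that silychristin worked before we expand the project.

Do not require lower expression. Chronic silychristin plus T3 can raise these transcripts above T3 alone, just as iopanoic acid does.

Completely change the sister cultures' medium, include organoid-free T3 wells, and collect after 48 hours for LC-MS/MS. Calculate depletion = 1 − (T3 with organoids / T3 without organoids). Pass silychristin if depletion falls clearly below the T3-only value without tissue loss.

Then calculate 3,3′-T2 / (3,3′-T2 + 3′-T1). An unchanged share suggests transport inhibition, while a high share suggests deiodinase inhibition. These patterns come from one laboratory, so pilot cutoffs in your line.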